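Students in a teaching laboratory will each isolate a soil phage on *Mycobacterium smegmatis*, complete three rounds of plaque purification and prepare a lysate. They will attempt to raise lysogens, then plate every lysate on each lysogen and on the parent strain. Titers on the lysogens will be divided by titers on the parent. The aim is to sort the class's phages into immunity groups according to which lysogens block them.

Each row of the immunity table will initially carry a lysate number. If a lysate held two phages, a lysogen could block one while the other still formed plaques, and we could put an isolate in the wrong group. The purification schedule cannot exclude this. Two unrelated phages have been found together after three rounds in a soil myovirus stock raised on an isolate identified as *Paenibacillus larvae*. That gives us grounds to check our mycobacteriophages, although it tells us nothing about how many will be mixed.

1. We will reserve part of the exact lysate used for plating and lysogen isolation, and sequence its DNA.
2. We will assemble the complete read set de novo, seeking over 100-fold coverage of each genome. Unrelated phages resolve at that depth, while scarce contaminants and near relatives can slip through.
3. Students will identify every well-covered contig, including those smaller than the longest, and examine reads across doubtful regions for mixed bases. This inspection decides what each row means.
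4. A lysate with a single phage genome and no mixed bases will count as one phage. If it produces only a few plaques on a lysogen, we will establish their identity by PCR before interpreting them.
5. If a second genome or mixed bases appear, we will attempt separation. We will screen plaques by PCR, or by sequencing where primers cannot distinguish the members, and regrow each phage from a plaque containing only its genome. The host must lack both phages.
6. We will sequence the resulting stocks, raise fresh lysogens where possible and repeat their platings.
7. For each verified stock, we will divide its titer on each lysogen by its titer on the parent, and group phages with matching patterns of blocking.

Only verified stocks will receive an immunity group. Any still unresolved at the end of term will be listed as mixtures.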